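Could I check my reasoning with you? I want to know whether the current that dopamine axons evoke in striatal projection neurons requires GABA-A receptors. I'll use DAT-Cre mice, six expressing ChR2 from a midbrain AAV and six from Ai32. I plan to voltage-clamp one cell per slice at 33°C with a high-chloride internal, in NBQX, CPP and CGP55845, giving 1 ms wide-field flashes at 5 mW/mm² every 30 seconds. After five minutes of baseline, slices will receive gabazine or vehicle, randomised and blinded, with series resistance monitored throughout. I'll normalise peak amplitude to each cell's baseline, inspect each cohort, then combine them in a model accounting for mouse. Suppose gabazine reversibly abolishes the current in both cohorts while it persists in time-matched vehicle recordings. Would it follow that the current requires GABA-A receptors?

Your inference rests on gabazine being the reason the current disappears, so I would start with the alternatives. Responses from dopamine axons can run down with repeated stimulation, and whole-cell dialysis or worsening access can shrink them further. Time-matched vehicle recordings and series resistance monitoring address these possibilities, and recovery on washout would be very hard to explain by rundown.

The light could have effects of its own, but 1 ms flashes at that intensity every 30 seconds should cause negligible heating. A photoelectric artefact would not vanish reversibly in gabazine, and neither would a direct photocurrent from stray ChR2 in the recorded cell. The high-chloride internal makes chloride currents large and inward, so polarity alone cannot identify them, but you are relying on pharmacology. Your background antagonists remove ionotropic glutamate and GABA-B contributions equally in both arms.

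Gabazine can inhibit glycine receptors at high concentrations, but at the usual low micromolar concentrations it is selective enough for this purpose. It also blocks tonic inhibition and GABA-A receptors on the dopamine axons themselves, which may alter release. That would matter if you were claiming where the receptors sit, although a current lost through that route would still depend on GABA-A receptors.

The two expression methods have different weaknesses. Ai32 permanently labels cells that expressed Cre during development, potentially including nondopaminergic ones, while viral expression varies with injection and can be high enough to affect axons. Abolition in each cohort separately makes either an unlikely explanation, and inspecting them before pooling prevents one from concealing the other. Normalising to baseline handles differences in starting amplitude.

Yes, I am confident that the result would support a requirement for GABA-A receptors under your recording conditions, and I would go ahead as planned. The risk of a misleading answer seems low. Whether the connection is monosynaptic, and whether the released transmitter is GABA itself, are separate questions that your conclusion does not need to settle.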